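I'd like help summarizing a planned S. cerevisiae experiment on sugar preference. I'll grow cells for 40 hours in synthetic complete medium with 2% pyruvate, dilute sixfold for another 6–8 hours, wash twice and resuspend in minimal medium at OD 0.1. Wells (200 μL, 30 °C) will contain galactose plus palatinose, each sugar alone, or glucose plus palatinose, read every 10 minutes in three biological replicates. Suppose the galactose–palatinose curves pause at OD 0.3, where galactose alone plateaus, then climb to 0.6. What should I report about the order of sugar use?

I'll trace the carbon from the preculture to the OD reading. Two washes leave nearly all the external pyruvate behind, so what reaches the wells is the cells' reserves and their metabolic state. Could that state delay palatinose use and create the pause? Pyruvate does not impose glucose-like repression, and it induces neither sugar's pathway, so it is a fairly neutral starting point. Its influence would have to persist through at least a tripling of biomass and then end just where galactose alone runs out. An initial lag is plausible, but that coincidence is not, and the palatinose-only wells will show any such lag directly.

Once in the well, galactose becomes biomass, carbon dioxide and some ethanol. Palatinose is imported and split inside the cell, so it should not release an appreciable pool of glucose into the medium. If much of it were consumed alongside galactose, I would expect the pause to come above OD 0.3, yet it matches the galactose-only plateau.

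The ethanol left behind could evaporate or be respired, so I should ask whether it feeds the second rise. The galactose-only wells should make about as much, however, and they plateau. Ethanol from galactose therefore cannot reasonably explain a further 0.3 OD units, which is more than the entire first gain. At the last step, OD reports scattering by cells, so I am inferring consumption from growth and cannot exclude a little early palatinose uptake.

I would report that the cells grow diauxically, using galactose first and palatinose second. The evidence is a pause at OD 0.3, matching the galactose-only yield, followed by palatinose-dependent growth to 0.6. I would state the pyruvate pre-growth as part of the conditions, show the glucose–palatinose curves for comparison, and describe the order as inferred from growth curves.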